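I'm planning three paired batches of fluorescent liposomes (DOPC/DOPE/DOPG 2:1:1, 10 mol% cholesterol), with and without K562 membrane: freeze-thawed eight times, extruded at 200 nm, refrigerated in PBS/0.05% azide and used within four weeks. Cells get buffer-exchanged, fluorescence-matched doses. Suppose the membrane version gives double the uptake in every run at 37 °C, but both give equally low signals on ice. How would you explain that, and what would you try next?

Ice largely stops endocytosis while still allowing surface binding, so low signals there suggest that most of your warm signal comes from active uptake. The membrane version isn't simply coating the cells more heavily. It could be internalized faster once it makes contact, or bind weakly to a recycling receptor, which might leave little after cold washes but bring in plenty at 37 °C.

Could four weeks in the fridge have clumped or fused the particles? About a quarter of your phospholipid is DOPG, so the vesicles repel each other, and ordinary PBS has no calcium to bridge them. DOPC and cholesterol keep the DOPE in a bilayer, and these lipids stay fluid at 4 °C. To explain your result, the membrane version alone would have to aggregate, to a similar degree in every batch and run. Progressive clumping should make the ratio drift, and sticky clumps would probably raise the cold signal too. Neither fits, so I wouldn't blame storage.

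My explanation is that the K562 membrane promotes temperature-dependent uptake, most likely endocytosis, roughly twofold. Next I'd confirm by confocal microscopy that the extra label is inside, and run a time course from about 15 minutes to four hours to compare initial rates. Then I'd compare intact hybrids with protease-shaved, repurified ones. If shaving removes the advantage, surface proteins are driving it.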